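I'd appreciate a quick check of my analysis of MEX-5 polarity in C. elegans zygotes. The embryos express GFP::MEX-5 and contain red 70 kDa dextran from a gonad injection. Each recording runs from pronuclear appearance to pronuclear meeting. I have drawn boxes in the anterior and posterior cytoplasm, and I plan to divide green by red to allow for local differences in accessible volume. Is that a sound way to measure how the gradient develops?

Yes, go ahead. Dextran becomes a poor reference in the spindle region after nuclear envelope breakdown, where it accumulates and can cancel a protein's enrichment. Your recordings end at pronuclear meeting, before breakdown, and your boxes sample cytoplasm, so that problem does not arise.

Subtract background from each channel, keep the boxes clear of the pronuclei and cortex, and calculate green divided by red in each. Then divide the anterior value by the posterior value and plot it over time for each embryo. A rise above one shows anterior enrichment developing.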